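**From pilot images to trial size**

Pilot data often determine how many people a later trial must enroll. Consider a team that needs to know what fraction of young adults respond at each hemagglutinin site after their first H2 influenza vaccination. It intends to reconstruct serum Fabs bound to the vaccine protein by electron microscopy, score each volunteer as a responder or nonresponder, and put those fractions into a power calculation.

These fractions risk undercounting responders. Following H2 vaccination, a person's Fabs can occupy a new site on the previously encountered H1 subtype while that site looks vacant on H2. Because this is documented for only one site in one vaccinee, it supplies no correction factor. Instead, map every volunteer's pre- and post-vaccination sera on each subtype separately. Score vacant H2 sites as undetected, which does not mean unboosted. Test new H1-only sites by quantitative competition on H1 with the paired sera, and add confirmed rises to the responder count before calculating enrollment.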